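Optical density is supposed to track bacterial growth through cloudiness. In coloured wood hydrolysate it also records the liquid's tint, which the bacteria can lighten, so a growing culture may look stalled. Reading each culture's own supernatant should correct this. Any background that belongs to the individual sample has to be handled sample by sample.

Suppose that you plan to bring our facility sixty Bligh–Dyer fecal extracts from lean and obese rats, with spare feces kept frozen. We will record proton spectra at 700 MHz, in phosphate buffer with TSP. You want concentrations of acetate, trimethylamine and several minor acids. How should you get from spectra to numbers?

Area at a given chemical shift, like optical density, includes whatever else the specimen contributes there, and no common blank captures that. Your equivalent of the tint is probably macromolecular residue. It raises readings, particularly for minor compounds, and could create a false link with obesity. Ordinary centrifugation won't separate it from your targets.

Even with crisp lines, these extracts can have broad background at 1–5 ppm that must go before integration. Make fecal water from matched spare samples in both groups. Rinse 3 kDa filters ten times, and spin it through at 14,000 × g for 30 minutes at 4 °C. Apply local-minimum subtraction to each extract spectrum, starting at 175 Hz either side. Select the single width that best reproduces the filtrates' baselines, exclude the water region, and then integrate, reporting the results as extract concentrations, since correction cannot restore extraction or drying losses, especially of volatile compounds such as trimethylamine.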